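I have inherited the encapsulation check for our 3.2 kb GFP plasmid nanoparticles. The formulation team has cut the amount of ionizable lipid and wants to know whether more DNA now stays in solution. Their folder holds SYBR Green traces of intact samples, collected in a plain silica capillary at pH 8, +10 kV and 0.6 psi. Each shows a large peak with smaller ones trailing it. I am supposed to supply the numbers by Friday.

Traces like these arise when dye lights up both loose plasmid and loaded particles, and the two move together under positive voltage and pressure. Even the trailing peaks can contain both, so integrating them would count particle signal as free DNA. The settings suit mRNA but don't carry over.

I need fresh runs. I'll coat the capillary with a dynamic neutral coating to suppress electroosmotic flow, switch to −10 kV and keep 0.6 psi pushing forward. Loose plasmid should emerge well before the particles, where I can confirm it by spiking and measure it against standards.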